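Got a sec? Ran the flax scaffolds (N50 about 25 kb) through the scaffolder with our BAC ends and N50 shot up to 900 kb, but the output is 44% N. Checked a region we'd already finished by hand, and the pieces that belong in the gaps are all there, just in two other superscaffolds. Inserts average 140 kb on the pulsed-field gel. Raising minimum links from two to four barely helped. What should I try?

Your superscaffolds are almost certainly interleaved. With 140 kb inserts and 25 kb pieces, each BAC jumps over several scaffolds. Neighbours rarely link directly, so the scaffolder builds separate chains through the same region and pads each with Ns. The links are real, which is why requiring four barely helped. You need intermediate-range joins before using the BACs.

To confirm, align the three superscaffolds to your finished region. Their pieces should alternate, each chain in the right order. Total assembly length should also have grown about 1.8-fold.

I'd go back to the original scaffolds and bridge them with one or more of these:

- Without new data, order them against an independent assembly of a close, collinear flax cultivar with RagTag. Even a fragmented draft can serve, because its breaks mostly fall elsewhere. Require two pieces of evidence per join, and borrow order, orientation and gap sizes, never bases. Borrowed order can hide real rearrangements, so check it against BAC pairs and a genetic map.
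- Get long reads. About 30× HiFi assembled with hifiasm should give megabase contigs, leaving the BAC ends as a check. On a tighter budget, 15 to 20× nanopore can join the existing pieces.
- If you have 3 to 20 kb mate pairs or can get 40 kb fosmid ends, scaffold from the smallest inserts upward.

Add BAC ends last, ideally once N50 approaches 140 kb.

Don't gap-fill the current version, since that can duplicate sequence already sitting in the other chains. Judge each rerun by your finished region, total length and N content, because that 900 kb N50 is inflated.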